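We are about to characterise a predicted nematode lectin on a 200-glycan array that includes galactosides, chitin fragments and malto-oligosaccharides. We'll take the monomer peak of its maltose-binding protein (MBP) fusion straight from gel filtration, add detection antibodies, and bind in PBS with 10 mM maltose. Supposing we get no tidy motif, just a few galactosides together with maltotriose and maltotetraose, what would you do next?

An untidy profile often raises fears of aggregated stock, but a fresh monomer peak makes that unlikely. I would look instead at your reliance on a modest ligand to shield a site from stronger ones on the slide. Partial competition removes the weakest interactions and spares the best, so its leftovers resemble real selectivity. Antibody clustering over dense spots probably helps them survive.

Maltotriose and maltotetraose are exactly where MBP can persist in 10 mM maltose. You could end up describing a lectin with two specificities when one comes from its fusion partner.

I would rerun with free maltotriose, or better, start with it, as it competes about six times harder at equal concentration. Use 10 mM for a 15-minute preincubation and the binding step, and 1 mM for washing, treating that last figure as provisional. Compare with equimolar MBP, detected the same way, with and without the sugar. Galactosides that remain in every replicate, and are blank with the blocked tag, can be assigned to the lectin. Losing the malto-oligosaccharide spots won't exclude real α-glucan recognition, because maltotriose could inhibit that too. To decide that point, repeat with a different tag and no competitor.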